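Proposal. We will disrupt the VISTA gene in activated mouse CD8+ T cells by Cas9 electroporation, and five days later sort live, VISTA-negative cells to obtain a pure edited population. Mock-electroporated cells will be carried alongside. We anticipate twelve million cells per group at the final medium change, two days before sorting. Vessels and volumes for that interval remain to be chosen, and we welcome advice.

Review. This sort takes the absence of a protein as proof of a broken gene. That inference holds only if intact cells keep displaying the protein under the conditions in which they are held. Otherwise, selection collects cells that are merely responding to their culture.

The unspecified two days therefore determine your purity. A customary split to 0.5–1 × 10⁶/mL would send unedited cells into the negative gate, inflating the apparent editing rate and contaminating the product. The mock cells would fade too, tempting you to conclude that activation switches VISTA off.

In fact, activated mouse CD8+ cells retain surface VISTA for at least 72 hours in dense culture, but lose it within a day of seeding below roughly 3 × 10⁶/mL. Nobody knows why, and the threshold comes from one laboratory. Please specify no more than 4 mL for twelve million live cells, distributed at about 200 µL per well in a 96-well plate. Replace spent medium without increasing the volume. Harvest just before sorting, and proceed only if the mock cells stain clearly above an isotype control.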